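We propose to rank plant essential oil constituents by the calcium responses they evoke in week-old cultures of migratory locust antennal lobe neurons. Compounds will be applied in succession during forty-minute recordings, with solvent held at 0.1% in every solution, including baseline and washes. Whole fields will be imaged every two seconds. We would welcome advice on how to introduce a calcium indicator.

Reviewer's comment: Solvent artifacts are the customary objection, but your constant solvent level answers it. My concern is that a flat trace will be scored as an inactive compound, although it could equally mean an indicator in the wrong place. Getting a molecule into a cell doesn't settle where it ends up. In darkened leaf cells, for example, a protein can enter the chloroplast and still miss its destination membrane, probably for want of the proton gradient that light supplies.

Your indicator must reach the cytosol and remain there. These neurons swiftly sequester and extrude several of the AM-ester dyes normally used to load whole fields. A protocol from another insect could therefore make you discard active compounds, especially those applied last.

Please specify Cal-520 AM, which loads these cultures well, at 8 µM in L15 with 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C. Before screening, establish that the ionophore calcimycin, at 5 µM, evokes large signals in both early and late test dishes. Close each run with it too, and score a compound as inactive only in cells that pass this test.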